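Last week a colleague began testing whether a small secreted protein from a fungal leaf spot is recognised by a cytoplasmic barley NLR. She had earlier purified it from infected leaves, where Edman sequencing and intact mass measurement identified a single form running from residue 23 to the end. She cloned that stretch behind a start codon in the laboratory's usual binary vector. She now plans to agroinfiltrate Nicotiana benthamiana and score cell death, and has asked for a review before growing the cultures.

Go ahead with the construct as built. Choosing where an effector starts becomes a problem when the boundary comes from software, particularly if programs disagree or propose a signal peptide longer than about 30 residues. The cut may then remove part of the real mature protein and destroy recognition, which is why such candidates are tested at full length and at several staggered starts. Here the boundary was measured on protein from infected tissue. Her insert encodes every residue of that mature form, so there is no uncertain cleavage site for extra deletions to bracket.

The usual procedure applies.

1. Sequence the insert. Removing 22 residues means that the added start codon should be followed by nucleotide 67 of the spliced coding sequence, with the frame intact through the native stop.

2. Prepare Agrobacterium cultures carrying the effector, the NLR, the empty vector and both members of an established recognition pair.

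3. Infiltrate the effector with the NLR, and each separately with empty vector, keeping the total bacterial density equal. The NLR control matters because some of these receptors kill cells unaided when overexpressed.

4. Include the established pair on each leaf, and rotate patch positions between leaves.

5. Score all patches at the same interval after infiltration, and repeat with fresh cultures and another batch of plants.

Necrosis that appears reproducibly with both partners, and with neither alone, is evidence of recognition. If the established pair fails, repeat the run before interpreting anything.

A blank result would need the ordinary follow-up before the candidate was dismissed. She should check that both proteins accumulate and, where practical, test in resistant and susceptible barley, for example using protoplasts. A distantly related plant may lack a host factor that the receptor needs. None of this is a reason to delay the infiltrations or redesign the insert.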